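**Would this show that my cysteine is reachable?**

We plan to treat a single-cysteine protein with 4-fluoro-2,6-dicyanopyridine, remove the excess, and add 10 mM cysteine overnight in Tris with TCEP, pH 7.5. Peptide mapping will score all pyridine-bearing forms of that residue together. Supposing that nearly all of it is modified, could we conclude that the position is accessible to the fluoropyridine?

**Best answer**

Your sequence includes a step run under mild conditions typical of related chemistry, and such conditions can fail with charged partners. Indeed, dilute cysteine without salt will probably leave both nitriles unreacted. Completing that step promptly takes 0.5 M aminothiol and 300 mM NaCl.

To mislead you, though, the stall would have to change your score, and you are pooling every pyridine-bearing form. Whether the residue gains 127, 231 or 335 Da, the fluoropyridine must have reached it first. Slow condensation only changes which of those forms you find.

So yes, the position would be accessible under your labelling conditions, and the experiment can go ahead unchanged.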